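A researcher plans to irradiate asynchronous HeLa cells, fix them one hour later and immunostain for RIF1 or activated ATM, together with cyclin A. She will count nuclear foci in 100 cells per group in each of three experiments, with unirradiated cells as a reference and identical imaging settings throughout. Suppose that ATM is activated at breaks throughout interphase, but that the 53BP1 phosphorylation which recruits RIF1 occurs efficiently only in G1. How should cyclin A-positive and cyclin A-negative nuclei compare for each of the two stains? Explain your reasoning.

Cyclin A-negative nuclei are mainly in G1, while positive nuclei are in S or G2. One hour is long enough for foci to form and short enough that few cells change phase. ATM is activated at breaks in both groups, but RIF1 also needs phosphorylated 53BP1, which is produced efficiently only in G1.

Could a difference instead reflect how much 53BP1 or RIF1 the cells contain? Their levels would have to fall steeply on entry into S phase. Both proteins are present throughout interphase, however, and RIF1 also functions during replication, so abundance is an unlikely explanation for a large contrast in foci.

Activated ATM foci should therefore rise well above the unirradiated level in both groups, perhaps with somewhat more in cyclin A-positive nuclei because they contain more DNA to break. RIF1 foci should be numerous and bright in cyclin A-negative nuclei, but markedly fewer and fainter in cyclin A-positive nuclei.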